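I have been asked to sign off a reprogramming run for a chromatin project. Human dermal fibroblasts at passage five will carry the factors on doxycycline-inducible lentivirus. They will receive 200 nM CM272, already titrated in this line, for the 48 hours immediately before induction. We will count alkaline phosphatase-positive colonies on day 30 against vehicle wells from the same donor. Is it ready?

An enhancer paired with a viral vector makes me pause, because a drug that wakes antiviral genes can cut off the supply of factors. CM272 given after Sendai transduction can leave no colonies, probably because the interferon response it induces blocks the vector's RNA replication.

For that to happen, though, expression has to depend on RNA that keeps copying itself. Our factors will be transcribed from DNA integrated in the genome. CM272 leaves lentiviral transgene expression unchanged, and roughly triples colony yield under these very conditions.

I'll approve the run as written: 48 hours at 200 nM, straight into doxycycline, then colonies divided by cells seeded for each arm. I expect more colonies in the treated wells, appearing at the usual time.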